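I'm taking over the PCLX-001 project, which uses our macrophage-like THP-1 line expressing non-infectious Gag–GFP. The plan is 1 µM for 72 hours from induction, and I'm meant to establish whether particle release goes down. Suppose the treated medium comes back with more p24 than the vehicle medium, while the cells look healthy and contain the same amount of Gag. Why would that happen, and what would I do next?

That is what this drug does in this line. Supernatant p24 roughly triples, while particle release becomes undetectable. The readings can diverge because ELISA doesn't require antigen to be in a particle.

The likely source is soluble Gag that failed to assemble. How it leaves the cells is unknown. Living cells might release it, or damaged ones might leak it. I can't exclude leakage with a good viability stain, since cells that have already burst may never be counted.

Either way, my next step is the same. I'll clear both media at 3,000 g for 10 minutes, then send them through 20% sucrose in the SW 55 Ti at 35,000 rpm for 1 hour at 4°C. Each pellet gets resuspended in 100 µl, with 30 µl going on a Gag blot. I'll also process treated medium spiked with 4 ml of vehicle supernatant, so that I can tell failed recovery from a lack of particles.

With bands in the vehicle and spiked lanes, I'll judge release from the pellets and call an empty treated lane below detection.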